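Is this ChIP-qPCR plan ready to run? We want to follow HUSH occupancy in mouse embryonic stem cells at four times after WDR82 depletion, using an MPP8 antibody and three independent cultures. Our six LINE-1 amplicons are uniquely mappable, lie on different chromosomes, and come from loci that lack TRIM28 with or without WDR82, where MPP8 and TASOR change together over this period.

**Best answer:** You are letting one protein report on a whole complex, which can mislead if that protein also reaches the same place with other partners. MPP8 can do this. At TRIM28-bound LTR elements, WDR82 loss raises its signal even as TASOR, the defining HUSH subunit, departs.

That confusion needs a second source of MPP8 at the sites being measured. Your loci lack TRIM28 in both conditions, and the two subunits move in step there, so MPP8 is a reasonable proxy.

Run it as written. Take an input sample and the usual IgG control, express each amplicon as a percentage of input, and compare every time point with undepleted cells. Report the result as HUSH occupancy at those six loci.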